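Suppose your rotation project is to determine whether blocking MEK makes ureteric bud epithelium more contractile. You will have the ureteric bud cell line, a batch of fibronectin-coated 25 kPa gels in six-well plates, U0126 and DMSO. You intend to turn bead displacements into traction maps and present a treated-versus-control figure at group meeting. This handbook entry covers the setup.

1. Plan four conditions: DMSO and U0126, each at roughly 80% and at full confluence. This matters most, because in this system the drug group falls below control in nearly closed sheets and exceeds it in closed ones. Matching at one coverage shows half the result.
2. Plate one passage at two densities on one gel batch, and image on the same day after equal drug exposure. Differences between culture runs could shift the baseline, and it isn't established that confluence itself lowers it.
3. Sort fields by coverage before averaging. A mixture can make opposite effects look like none.
4. Compute root mean square traction over the cell-covered area, and count cells per area. Equally covered gels may be unequally crowded.
5. Graph all four groups in pascals. Setting each control to one would hide the expected pattern, in which controls pull almost three times as hard at 80% and treated cells stay flat.
6. Repeat with independent cultures to confirm which group changes.
7. Present each coverage separately. If only the controls move, make that the headline and drop the claim of generally increased contractility.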